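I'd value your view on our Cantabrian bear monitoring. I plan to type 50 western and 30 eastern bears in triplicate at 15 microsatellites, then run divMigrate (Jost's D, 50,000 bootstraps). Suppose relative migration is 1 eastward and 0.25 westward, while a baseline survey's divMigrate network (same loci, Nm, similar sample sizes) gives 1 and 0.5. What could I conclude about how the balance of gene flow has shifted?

You couldn't yet conclude that the balance has shifted. Both networks point to mainly eastward gene flow, provided the bootstraps support the asymmetry, but 0.25 from Jost's D and 0.5 from Nm aren't on the same scale.

It is tempting to say that the eastward bias has doubled, from 2:1 to 4:1. Could changing the statistic alone do that? D measures allelic differentiation, whereas the Nm estimator combines information from D and GST, so they respond differently to diversity within populations. Scaling each network to its largest value would cancel this if it multiplied both directions by the same factor, but there is no reason it should, especially if one subpopulation is less diverse. Identical genotypes could plausibly produce a gap like yours. Matching loci and sample sizes doesn't remove that, and 50,000 bootstraps only describe sampling uncertainty within the chosen statistic.

I'd rerun your data with Nm and, if you can get the baseline genotypes, analyse both surveys with both statistics. Then bootstrap individuals to put an interval on the change in the westward-to-eastward ratio. If the drop survives that comparison, you have evidence of a stronger eastward bias. Even then, eastward flow equals 1 in both surveys simply because it is the larger value, so you couldn't tell from these ratios whether it had risen or westward flow had fallen.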